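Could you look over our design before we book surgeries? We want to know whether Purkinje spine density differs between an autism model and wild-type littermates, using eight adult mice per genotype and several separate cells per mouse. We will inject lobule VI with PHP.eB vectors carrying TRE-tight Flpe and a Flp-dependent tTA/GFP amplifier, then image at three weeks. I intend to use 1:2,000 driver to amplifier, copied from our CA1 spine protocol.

Your mixture risks leaving too few cells per mouse for that comparison. Purkinje cells label about as sparsely at 1:30 as CA1 does with 30–300 times less driver. Promoter activity, TRE leakiness, or viral spread and uptake could each account for the difference.

Pilot 1:30, your leading candidate, alongside 1:300 and 1:3,000. Alter only the driver, keeping the amplifier and an added constitutive red marker constant. At three weeks, count the green fraction of red Purkinje cells and check that their dendrites stand apart. Choose a ratio with enough isolated cells, and use it for both genotypes.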